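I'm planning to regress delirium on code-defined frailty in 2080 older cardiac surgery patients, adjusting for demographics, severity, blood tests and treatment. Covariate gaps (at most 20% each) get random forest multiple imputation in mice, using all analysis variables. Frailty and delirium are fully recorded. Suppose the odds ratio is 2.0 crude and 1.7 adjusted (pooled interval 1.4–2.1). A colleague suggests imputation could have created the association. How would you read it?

Let's start by marking which numbers imputation can touch. Frailty and delirium are recorded for all 2080 patients, so we can build their two-by-two table without filling in anything. The crude odds ratio of 2.0 comes straight from that table. Imputation enters only when we adjust, and that step moves the estimate down to 1.7.

Now we give the colleague's concern its best case. Delirium helps predict the missing covariates, which can look circular. But we need the outcome in the imputation model to preserve the relationships between those covariates and delirium. Leaving it out would weaken them and tend to under-adjust. Nobody's frailty or delirium status changes, and pooling carries the variation between imputations into the interval.

Could imperfect imputation still leave some confounding behind? It could, if the forests blur relationships or if blood tests are missing for reasons the recorded variables don't capture. So let's size that on the log odds scale. We start at about 0.69 and finish at 0.53, meaning that the whole adjustment shifts the estimate by about 0.16. To reach no association, recovering the true missing values would have to remove another 0.53, over three times as much. With at least 80% of every covariate already observed, that is implausible. A small shift in the adjusted estimate is credible, but it would leave our conclusion intact.

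We would read this as an association that imputation did not create. Patients with code-defined frailty have about 70% higher odds of delirium after adjustment for the measured covariates, with an interval of roughly 40% to 110% higher. It remains an observational association, and the direct reply to your colleague is that it was already present, and stronger, in the fully recorded data before any values were imputed.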